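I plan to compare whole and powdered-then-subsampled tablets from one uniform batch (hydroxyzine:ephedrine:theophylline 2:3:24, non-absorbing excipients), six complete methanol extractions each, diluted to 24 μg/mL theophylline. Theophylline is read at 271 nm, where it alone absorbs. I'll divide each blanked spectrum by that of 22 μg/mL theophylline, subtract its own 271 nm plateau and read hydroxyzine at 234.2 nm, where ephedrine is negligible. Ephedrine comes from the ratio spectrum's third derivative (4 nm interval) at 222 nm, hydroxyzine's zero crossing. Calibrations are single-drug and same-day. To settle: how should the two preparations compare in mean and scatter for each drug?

The final solutions contain about 2 μg/mL hydroxyzine and 3 μg/mL ephedrine, so could the large theophylline excess leak into their estimates? Within the linear absorbance range, theophylline divided by its own spectrum is a constant, here 24/22. Plateau subtraction removes it, and its derivative is zero. Ephedrine is negligible at 234.2 nm, and hydroxyzine contributes nothing at its zero crossing. Any small residual from wavelength or baseline error would be shared by both preparations, since they have the same composition and dilution. It could not separate their means.

With a uniform batch and complete extraction, powdering changes nothing that reaches the cuvette. It averages out tablet variation, which is already small, and adds a small weighing error. Measurement noise matters most for ephedrine, whose weak signal is differentiated three times.

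The two preparations should give the same mean within error and similar scatter for each drug, recovering about 2:3:24. In both, relative scatter should be smallest for theophylline, larger for hydroxyzine and probably largest for ephedrine.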